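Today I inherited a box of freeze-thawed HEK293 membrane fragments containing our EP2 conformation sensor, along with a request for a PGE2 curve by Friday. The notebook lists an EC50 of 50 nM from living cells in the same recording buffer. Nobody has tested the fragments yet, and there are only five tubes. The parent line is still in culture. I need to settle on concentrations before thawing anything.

These signals arise when agonist binding changes the receptor's shape, with no amplification in between. The EC50 therefore follows affinity closely, which tempts me to reuse 50 nM. But prostanoid receptor affinity itself often falls when cells are broken, even in identical buffer. I should plan for 0.5 to 1.5 µM, or 10 to 30 times higher, to avoid missing the plateau.

I will spend one tube on 500 nM followed by a saturating dose. With f as the first response divided by the second, EC50 = 500 nM × (1 − f)/f, assuming unit Hill slope. That will tell me whether to recentre my provisional eight half-log points, which run from 15 nM to 50 µM if solubility allows.

The evidence is narrow and laboratories differ, so I will check the shift against living cells that day. Before normalizing, I want plateaus in both and sensible raw baselines and amplitudes. If the curves separate, I will compare washout rates for signs of weaker binding. Each EC50 goes into the notebook with its preparation.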